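In the worm C. elegans, mutants lacking the signaling inhibitors RGS-2, RGS-3 or both look either insensitive or hypersensitive to the repellent quinine, depending on dose and time off food. Testing every strain after the same wait can therefore give the wrong impression of a gene's effect, even with matched controls.

Each single mutant avoids strong quinine (10 mM) poorly after 10 minutes off food. By 30 minutes, it avoids that dose normally and is hypersensitive to dilute quinine (1 mM). The double mutant needs about 45 minutes to become equally hypersensitive to the dilute dose, and about 60 to avoid the strong dose normally. Tested only with dilute quinine at 30 minutes, the mutations could seem to suppress each other.

A possible explanation is that excess signaling blocks sensory neuron output soon after food is removed and then subsides, which takes longer with both inhibitors missing. The double mutant's extra delay could instead come from its genetic background.

To compare these strains, move well-fed young adults to plates without food. Test both doses at 10, 30, 45 and 60 minutes, with wild type at every point. This reveals both the early defect and the later hypersensitivity, for about eight times the work of one dose at one time. A workable assay is to place a drop ahead of a forward-moving worm and score reversal within four seconds of contact. Use at least 40 fresh animals per condition across three days, and include a buffer control.

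Worms lacking RGS-3 also show the early defect with undiluted octanol, a repellent odor. The full pattern isn't established for other repellents or other inhibitor mutants, and not every double mutant lags. Worms lacking the kinase EGL-4 plus either RGS protein are already hypersensitive to dilute quinine at 30 minutes.

One matched time point is enough when you only need to know whether strains differ at that dose and wait. It also serves for following up an established phenotype, such as rescuing a single mutant's hypersensitivity to 1 mM quinine at 30 minutes.

With another repellent, another RGS mutant, or any strain lacking sensory inhibitors that looks unexpectedly insensitive, run a smaller check first. Test wild type and the most suspect mutant with a strong and a dilute dose at 10 minutes, 60 minutes and your usual wait (or 30 minutes, if that duplicates a point). If the gap from wild type appears, closes or reverses beyond sampling noise, run the full time course for every strain being compared. If it holds steady at both doses, keep one matched time for that mutant and report it with the dose.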